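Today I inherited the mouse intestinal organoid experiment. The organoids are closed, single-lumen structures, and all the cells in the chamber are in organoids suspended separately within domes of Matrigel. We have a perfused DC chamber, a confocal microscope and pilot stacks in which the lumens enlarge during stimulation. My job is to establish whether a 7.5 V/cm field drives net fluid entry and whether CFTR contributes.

My first question is whether volume will reflect transport. It can give the wrong sign when the lumen is a blister in a continuous monolayer. The field makes that sheet migrate, probably breaking the blister's rim, so one has to stall migration and analyze stationary regions. Here, though, the domes are just drops of gel. Each organoid is closed on itself, with no surrounding sheet to pull on it. I can use ordinary volume measurements, and I have no reason to add a migration inhibitor.

First, I will set up field and sham chambers, each with a CFTR inhibitor or matched vehicle. I will keep the medium, temperature and perfusion the same, and repeat the design with independent cultures.

Second, I will record one hour of baseline, four hours at 7.5 V/cm and three hours of recovery. I will stay below 10 V/cm, around which epithelial cysts often burst.

Third, I will acquire 1 µm slices at least every ten minutes, leaving enough room above and below each organoid to capture it after swelling.

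Fourth, I will segment each lumen and calculate its volume as the sum of its slice areas multiplied by the slice spacing. Dividing by its mean baseline volume lets me compare organoids of different sizes. I will inspect abrupt drops for rupture and report those events separately.

Fifth, I will average normalized volumes within each chamber and calculate the field-minus-sham difference at four hours for each culture. A positive difference in vehicle means that the field drives net fluid entry. If the difference is smaller with the inhibitor, that supports a contribution from CFTR.

I will report those differences with their uncertainty across cultures. They will not tell me whether ions crowd at the outer surface, which remains a modeled explanation, but they will answer the questions I was given.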